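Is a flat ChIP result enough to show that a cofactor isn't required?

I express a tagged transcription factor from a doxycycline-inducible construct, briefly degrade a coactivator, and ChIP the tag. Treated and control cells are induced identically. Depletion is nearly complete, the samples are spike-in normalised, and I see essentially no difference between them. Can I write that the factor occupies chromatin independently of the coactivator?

Best answer: So far you can write only that signal was unchanged at equal inducer doses. Losing a coactivator can boost a transgene, leaving more protein that binds less well and gives the same signal. Neither spike-ins nor thorough depletion rule that out. The evidence concerns CBP/p300 in a single cell line, so check your system.

Quantify the nuclear factor by western blot in both arms, using your exact ChIP timings. Matching levels need no adjustment. If they differ, vary doxycycline in the treated arm until its protein equals the control's, ideally near physiological levels. Then redo the ChIP, confirming abundance and depletion in those same cells. Arithmetic correction is unsafe because binding need not scale linearly.

Assess signal, rather than peak number, at sites with high and low coactivator occupancy before induction. Back the result up with an enzymatic inhibitor or a mutant that cannot bind the coactivator, each matched for expression. If binding still persists, you can say the cofactor is largely dispensable for maintaining it during your treatment window.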